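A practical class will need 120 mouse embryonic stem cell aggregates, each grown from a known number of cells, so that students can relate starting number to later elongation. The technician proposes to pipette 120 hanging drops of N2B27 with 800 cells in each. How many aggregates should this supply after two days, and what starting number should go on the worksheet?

Aggregates arise as suspended cells stick together, forming one per drop with serum and LIF but several unequal ones in N2B27.

With a mean of k per drop and a recovered fraction f, the yield is 120 × k × f. Assuming every cell joins an aggregate, the average starting number is 800/k, and otherwise it is lower. That average cannot tell students what any particular specimen started with.

Round-bottomed wells each give one aggregate, although a like-for-like advantage over drops is unproven. Seed 120 wells across non-adherent, round-bottomed 96-well plates, starting near 300 cells for elongation.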